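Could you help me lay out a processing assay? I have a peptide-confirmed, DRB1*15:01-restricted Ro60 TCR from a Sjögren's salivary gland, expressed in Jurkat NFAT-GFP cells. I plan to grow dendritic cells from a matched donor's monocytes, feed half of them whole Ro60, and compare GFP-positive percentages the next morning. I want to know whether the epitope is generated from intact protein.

Your unfed dendritic cells may not be a negative control. A Ro60 reporter with this restriction can respond strongly to such cells without added antigen, so feeding might add little even if the epitope is processed well.

Save some of the donor's monocytes and PBMCs, which may give lower baselines. Culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs, each fed and unfed.

For feeding, premix Ro60 with high-titer anti-Ro60 patient IgG for at least an hour, then dilute tenfold to 2 µg/mL protein and 20 µg/mL IgG. Start feeding dendritic cells during overnight maturation. Include an unrelated immune complex, Ro60 with healthy IgG, cognate peptide, reporter alone and an irrelevant TCR. Test fed and unfed wells with anti-HLA-DR or isotype at 10 µg/mL.

If unfed dendritic cells are quiet, use your original comparison. If their signal is high and blockable, it requires HLA-DR, though the peptide remains unidentified. Keep the TCR, and judge processing by a blockable rise over controls on presenters that stay quiet until fed.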